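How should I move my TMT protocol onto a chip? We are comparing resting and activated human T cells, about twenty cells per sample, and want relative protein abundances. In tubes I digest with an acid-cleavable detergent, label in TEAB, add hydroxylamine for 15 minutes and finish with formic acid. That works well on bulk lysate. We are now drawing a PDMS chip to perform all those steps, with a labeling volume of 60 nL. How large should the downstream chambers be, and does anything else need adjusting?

Allow 160 nL in total, and design around a Tris quench. Copying your tube recipe is risky because hydroxylamine followed by formic acid can produce gas pockets and dark channels in PDMS, disrupting flow and moving your sample. People tend to suspect carbon dioxide from TEAB, but with Tris that buffer is compatible with 5% formic acid. Swap the quencher before touching buffer or pressure.

Size each addition using V × target concentration / (stock concentration − target concentration), where V is the volume already present. Your 60 nL needs 20 nL of 200 mM Tris (pH 8) to reach 50 mM. Tris has a primary amine that uses up the remaining label. Give it 60 minutes on a shaker, as just mixing can take longer than your whole current quench. Next, introduce 80 nL of 10% formic acid and incubate for 55 minutes at 40 °C to break down the detergent. Then combine the samples for C18 desalting.

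Three things also change upstream. Precoat with 0.01% dodecyl maltoside for an hour, followed by rinsing and drying, because an albumin coat soaks up TMT and can cut identifications about tenfold. Keep protease inhibitors out of the digest to get more complete cleavage. For the one-hour labeling, supply freshly prepared TMT in 10% acetonitrile and 100 mM TEAB, since pure acetonitrile quickly disappears through PDMS.

The case against hydroxylamine rests on visual observations from a single platform, and the Tris recipe has not been optimized, so test your own device. Image a blank after every addition. If acid brings bubbles or discoloration, repeat once without quencher and once without TEAB. To verify the quench, add untagged peptide after the Tris hour, and raise the time or concentration if it gets labeled. When searching real data, set TMT as variable and distinguish complete labeling from partial labeling.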